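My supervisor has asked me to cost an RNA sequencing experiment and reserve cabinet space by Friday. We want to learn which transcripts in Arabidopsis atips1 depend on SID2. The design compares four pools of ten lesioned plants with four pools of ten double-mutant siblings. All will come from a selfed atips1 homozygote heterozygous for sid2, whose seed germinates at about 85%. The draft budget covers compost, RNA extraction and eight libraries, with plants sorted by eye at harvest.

The natural first move is to treat sid2 as recessive, assume lesioned plants will be plentiful, and pool the clean ones as double mutants. But in atips1, losing just one SID2 copy can stop lesions. About two thirds of each clean pool would then have a working copy, which could blur the very expression differences we are paying to measure. The budget needs genotyping.

First, I'll run a pilot to see whether PCR-confirmed heterozygotes stay clean in our cabinet. The dominance is known from only one allele combination, and stronger induction might overcome it.

Second, I'll score the pilot family next to atips1 single mutants, matching light, photoperiod and age at induction, since plants induced later get fewer lesions. I'll test the counts against both 3:1 and 1:3 and genotype both kinds of plant. If the controls all develop lesions, I won't dismiss surplus clean plants as escapes.

Third, I'll calculate p = a/4 + b/2 + c/4 from the lesion frequencies for zero, one and two sid2 alleles. The pilot won't finish by Friday, so I'll book on p = 0.25, which corresponds to three clean plants per lesioned one.

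Fourth, I need 40 lesioned plants. Requiring Np − 2√(Np(1−p)) ≥ 40 gives 211 seedlings for about 97.5% confidence. Double homozygotes are also a quarter of the family, so the same number covers them, with about 95% confidence of filling both groups. At 85% germination, I should sow about 250 seeds.

Fifth, I'll genotype before pooling. Only confirmed sid2/sid2 plants go into the double-mutant pools, and I expect that to be a third of the clean plants. The lesioned plants should all be SID2/SID2, which checks my reasoning.

Friday's request will therefore cover 250 positions plus controls, a pilot tray, and DNA preparation and PCR for every plant.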